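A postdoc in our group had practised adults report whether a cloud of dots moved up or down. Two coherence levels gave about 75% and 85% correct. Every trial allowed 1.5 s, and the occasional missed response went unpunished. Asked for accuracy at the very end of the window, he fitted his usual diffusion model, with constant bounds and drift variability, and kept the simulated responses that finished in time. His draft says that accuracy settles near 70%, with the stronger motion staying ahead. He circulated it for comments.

The plateau follows from the model's assumptions and could be about 20 points too high. Discarding overruns treats the window as having no influence on behaviour. Practised observers appear to lower their evidence requirement as time passes, even without punishment, until their last answers rest on almost nothing. I would expect both curves to peak early and converge gradually near 50%, with the stronger motion losing more.

Please begin by counting omissions per person and coherence. Setting those counts beside the fraction of simulated trials you discarded is the quickest way to spot trouble.

Next, estimate the curve directly from single trials and their response times (RT):

logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0)

Restrict b1 to zero or above so that it absorbs anticipatory guesses, and find a by minimizing squared error over a grid. Read every fit at 1.5 s and give a confidence interval for the group. The last RT bin will not do, because it blends in earlier, better answers.

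As this involves some extrapolation, make sure the RT distribution tails off smoothly. Also put your existing simulations through the regression to learn whether it reports chance when it should not.

A downward slope alone proves little, since drift variability produces one too. The case for urgency needs steep decline, near-chance final accuracy and very few misses at once. Fixed bounds with enough variability to approach chance generate too many misses.

Then fit a rival model in which both accumulators receive the same growing urgency signal, equivalent to collapsing bounds. Retain drift variability in each model, and leave the signal's offset and shape free rather than assuming optimal timing. Report BIC, but also show predicted omissions and late accuracy, which a good likelihood can conceal problems with.

Results elsewhere are mixed, so let these checks decide what the revised draft claims.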